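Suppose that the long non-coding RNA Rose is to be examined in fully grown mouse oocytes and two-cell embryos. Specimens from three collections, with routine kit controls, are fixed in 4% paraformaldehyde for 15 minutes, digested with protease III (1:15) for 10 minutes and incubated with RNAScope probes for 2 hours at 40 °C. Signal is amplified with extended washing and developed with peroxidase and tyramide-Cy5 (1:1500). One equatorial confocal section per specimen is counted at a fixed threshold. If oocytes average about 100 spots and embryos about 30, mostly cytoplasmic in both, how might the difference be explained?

A single optical section samples only a thin slice, and the geometry changes when one cell becomes two. Could that account for the lower count? Cleavage divides nearly the same volume of cytoplasm, so each blastomere has about 80% of the oocyte's diameter. A section through both centres would cover roughly 1.25 times the oocyte's area, and even one through a single blastomere would cover about 0.6 times. With no loss of RNA, one would therefore expect roughly 60–125 spots, well above the 30 observed. Both stages also share the same processing and threshold, and the kit controls check background and RNA detectability.

The difference is best explained by a real fall in Rose abundance, about 70% in spots per section. Rose behaves as a maternal RNA that is stored in the oocyte cytoplasm and largely degraded during maturation and the maternal-to-zygotic transition. Its mostly cytoplasmic location at both stages argues against relocation to the nucleus, and any new embryonic transcription has not made up the loss.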